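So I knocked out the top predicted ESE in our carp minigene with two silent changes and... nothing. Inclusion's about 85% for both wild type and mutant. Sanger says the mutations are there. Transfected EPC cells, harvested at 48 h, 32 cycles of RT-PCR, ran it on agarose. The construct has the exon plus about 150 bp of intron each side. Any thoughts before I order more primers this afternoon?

My best bet is that the exon doesn't need that ESE. Enhancers are often redundant, strong splice sites can mask their loss, and predictions may miss in carp. If yours is a C-rich hit from the zebrafish RESCUE-ESE list, it may be a prediction artefact, so rescan with the better-validated human hexamers for other candidates.

Before ordering, rerun your existing cDNA at 22, 25 and 28 cycles with a no-RT control, since 32 can distort ratios. Use vector-specific primers, because endogenous EPC transcripts could amplify too. Also rescan the mutant in case you created another enhancer.

If they still match, weaken the 5′ splice site in both constructs, aiming for about 50% inclusion, where ESE effects show best. Those are the primers I'd order today, with two or three weakening options. If that reveals nothing, mutate neighbouring ESEs together or tile 15 to 20 base substitutions across the exon.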